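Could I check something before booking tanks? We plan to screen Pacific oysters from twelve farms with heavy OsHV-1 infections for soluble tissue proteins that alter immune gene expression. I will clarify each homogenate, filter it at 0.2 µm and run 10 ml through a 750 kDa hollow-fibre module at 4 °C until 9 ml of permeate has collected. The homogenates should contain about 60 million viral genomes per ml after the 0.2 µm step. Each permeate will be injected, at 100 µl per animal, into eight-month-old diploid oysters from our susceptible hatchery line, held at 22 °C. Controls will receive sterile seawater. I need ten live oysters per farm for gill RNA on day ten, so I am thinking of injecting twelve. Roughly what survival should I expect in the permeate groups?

My first thought is that survival should be high, because OsHV-1 particles are over 100 nm across and a 750 kDa membrane should retain most of them. But that cutoff is a nominal rating, with a spread of pore sizes behind it, so I need to ask whether retaining most is enough.

Without ultrafiltration, each injection would contain 60 million genomes per ml × 0.1 ml = 6 million genomes. An illustrative 99.9% retention leaves 6 million × 0.001 = 6,000 per oyster, and even 99.99% leaves 6 million × 0.0001 = 600. Some genomes will be free DNA or damaged particles, but a small infectious dose can multiply.

Does anything else protect the animals? The 0.2 µm step is already counted, and working at 4 °C preserves infectivity. Injection bypasses the surface barriers, your oysters are young and susceptible, and 22 °C favours disease. A few infected animals could also infect their tankmates well before day ten.

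Injection injury should cost few oysters, and the seawater controls will reveal it. Tissue proteins might be toxic, though I think virus passage is the larger risk. Injecting extra animals would not solve that, since gill RNA from survivors could reflect infection rather than your soluble proteins.

So I would not count on ten survivors from twelve. I would plan for the possibility of losing half or more in affected groups. I suspect substantial mortality, but cannot give a dependable percentage without knowing your module's retention.

Before booking the full screen, run a ten-day pilot with permeates from the highest-load farms, housed separately from each other and from seawater controls. Measure OsHV-1 by qPCR in the permeates and in dead and surviving oysters. If the virus amplifies, improve its removal before scaling up.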